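When an inhibitor disturbs two processes that both shape a measurement, comparing treated and untreated samples cannot tell you the share of either.

Ecologists add BES to lake water to stop methanogenic microbes, and take the drop in methane production as their contribution. Yet BES can also stimulate production, possibly by photosynthetic bacteria, making the methanogens seem less important than they are.

Neuroscientists apply a channel blocker to reduce chloride entry into neurons. It also depolarizes the cells, which probably favours entry elsewhere, so internal chloride can climb. The mechanisms differ, but each readout mixes an intended effect with an unintended one.

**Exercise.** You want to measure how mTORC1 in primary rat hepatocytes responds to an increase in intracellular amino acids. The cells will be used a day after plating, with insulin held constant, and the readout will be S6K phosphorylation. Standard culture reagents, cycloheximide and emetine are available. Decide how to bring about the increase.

**Solution.** One tempting route is to block consumption, but a process that consumes something also makes something, and losing its products may move the same readout. Here a translation inhibitor takes the place of BES or the channel blocker. The counterpart of the extra methane or altered voltage is the disappearance of short-lived restraints on mTORC1. Whereas those side effects oppose the intended change, this one could reinforce it and give an overestimate, although its contribution is unproven.

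Cycloheximide depletes NPRL2, a component of the inhibitory GATOR1 complex, so activation under the drug cannot be put down to amino acids alone. The half-life is about 15 minutes for tagged protein overexpressed in human cells, and hepatocytes would need their own time course. Emetine is no escape, because it also stops protein replacement.

Use neither drug. Begin with 50 minutes of amino acid starvation, then add a warm, pH-neutral mixture, including glutamine, to normal medium concentrations. Keep glucose steady, lyse after 10 minutes, and compare phospho-T389 over total S6K with mock-treated starved cells.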